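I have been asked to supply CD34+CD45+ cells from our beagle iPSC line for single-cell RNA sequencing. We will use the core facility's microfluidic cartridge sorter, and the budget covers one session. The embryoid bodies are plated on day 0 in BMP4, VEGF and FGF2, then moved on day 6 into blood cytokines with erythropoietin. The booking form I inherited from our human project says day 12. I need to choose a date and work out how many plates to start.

I should not copy that date. In attached dog embryoid bodies, double-positive cells appear around days 6–7 and can be gone by day 9. My instinct is to give the cytokines time, but the progenitors are already emerging when I add them. Day 12 would offer plenty of floating cells, increasingly erythroid, and no sorter can recover a population that has passed.

With one session, I need three culture ages at once. I will plate batches eight, seven and six days before the booking, aggregating each a day earlier. Day 7 is my best bet, probably about a day after the first round cells show.

As precautions, I will save the floaters at the medium change and pool them with the gently dissociated attached layer. I will gate live singlets carrying both markers. If numbers worry me, I will start extra wells.

The timing rests on apparently one line, so I would like to stain spare wells daily on days 5–9 beforehand. I will label the sequenced cells primitive-like progenitors.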